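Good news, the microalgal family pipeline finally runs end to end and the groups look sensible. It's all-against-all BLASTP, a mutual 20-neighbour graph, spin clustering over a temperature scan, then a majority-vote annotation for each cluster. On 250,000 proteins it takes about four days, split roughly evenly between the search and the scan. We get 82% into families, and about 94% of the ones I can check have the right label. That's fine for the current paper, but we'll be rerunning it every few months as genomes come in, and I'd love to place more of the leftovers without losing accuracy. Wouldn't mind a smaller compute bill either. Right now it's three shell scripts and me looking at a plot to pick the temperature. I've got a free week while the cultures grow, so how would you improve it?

I'd spend the week making it incremental, with staged clustering and a profile search to place leftovers and new genomes. That should improve coverage and make most full reruns unnecessary.

1. Freeze the current results for the paper and build a benchmark first. Hide some trusted labels from the vote, keeping close homologues together, and measure coverage and accuracy on those. If your 94% includes proteins that voted, it is optimistic.

2. Replace BLASTP with DIAMOND in very-sensitive mode, which should cut the search to hours. Keep a few hundred hits per query and check that the families largely survive. Collapsing sequences at 90 to 95% identity also stops near-duplicates from filling your 20 neighbour slots.

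3. Raise the neighbour count in stages, since reclustering everything with more neighbours can blur families that were already right. Keep your assignments fixed, replace each family with its most central member, and cluster those with the leftovers at 64, then all neighbours. Freezing preserves mistakes too, so also try starting at 2, 6 and 20 if time allows. Expect a few percent more coverage, not necessarily better accuracy, and stop when additions fail your benchmark.

4. Align each family with MAFFT, build HMMs and search the leftovers. Start with an E-value below 1e-5, 70% profile coverage and a clear bit score lead over the runner-up, then tune on the benchmark. Score these additions separately, so the easy cases don't hide their errors.

5. Automate the temperature choice. Scan coarsely, refine around the susceptibility peaks, and keep clusters that persist over several steps, allowing different families to use different temperatures. Disconnected graph components can run in parallel, provided the coupling scale stays the same.

6. Wrap it in Snakemake with pinned versions, fixed seeds and stable family IDs. Assign new genomes by HMM and cluster only what remains, rebuilding everything yearly or when a distant lineage arrives.

If the scan still dominates the bill, try MCL on the same graph with inflation values of 1.5, 2 and 3, and switch if it matches your benchmark. OrthoFinder is the better choice if you eventually need orthologues and gene trees.

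Before tuning, look at the lengths and origins of the leftovers. Many will be fragments, contaminants or lineage-specific proteins, so don't chase 100%. If the week runs short, the benchmark, DIAMOND and the HMMs will give you most of the gain.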